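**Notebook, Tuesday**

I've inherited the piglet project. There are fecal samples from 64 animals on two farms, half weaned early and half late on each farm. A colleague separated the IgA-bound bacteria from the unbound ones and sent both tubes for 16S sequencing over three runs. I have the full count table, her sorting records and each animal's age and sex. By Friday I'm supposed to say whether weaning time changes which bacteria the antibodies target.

My instinct is to rarefy, score each taxon and compare the groups. But that assumes equal subsampling erases the original depth gap between a piglet's two tubes, and it may not. Perhaps denoising removes more rare variants from the shallower library, and subsampling can't bring them back. That explanation is unproven, and I don't know the size or direction of any effect here.

So my first new column will be rel_depth = log2(IgA+ reads / IgA− reads), taken from the untouched totals. I'll plot it by weaning group and run. If the groups occupy nearly separate ranges, Friday's answer is that the comparison is confounded until we resequence.

Assuming they overlap, I'll rarefy, add a pseudocount to the relative abundances and compute −(log pos − log neg) / (log pos + log neg). Taxa missing from three quarters or more of any run's samples can go.

Does the gap actually matter in these piglets? I'll test rel_depth and run by PERMANOVA on Euclidean distances between score profiles, then test weaning after both, shuffling within runs. For individual taxa, with false discovery rate control, I need:

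index ~ weaning + rel_depth + run + age + sex + farm

I'll also fit it without rel_depth and plot each hit against the gap within groups. A weaning effect that evaporates on adjustment, among similarly imbalanced piglets or after removing zeros isn't one I can defend.

These scores are nowhere near normal, so I'll bootstrap the survivors and see whether all three runs agree on direction. Since abundance affects the score too, I'll repeat with log2(pos/neg) using a half-read pseudocount. Any water or soil organism that looks uncoated and varies by run gets flagged as a possible contaminant.

Could I be adjusting away biology? Yes, if less coating meant fewer sorted cells and then fewer reads. I'll compare the gap with her cell counts and IgA+ percentages, and present both fits.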